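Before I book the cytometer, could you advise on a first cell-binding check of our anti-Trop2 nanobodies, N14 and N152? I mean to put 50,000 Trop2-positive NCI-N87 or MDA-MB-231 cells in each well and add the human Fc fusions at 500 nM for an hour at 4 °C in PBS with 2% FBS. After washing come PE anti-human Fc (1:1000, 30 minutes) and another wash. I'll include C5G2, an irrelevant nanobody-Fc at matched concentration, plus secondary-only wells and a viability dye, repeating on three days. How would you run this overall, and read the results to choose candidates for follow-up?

I'd run it as you've planned, and take forward whichever nanobody shifts the live cells clearly above C5G2 on all three days.

My one hesitation would be 500 nM, which is roughly 40 µg/mL for a nanobody-Fc. Could that stick to cells regardless of Trop2? It might add some background, but C5G2 has the same format, concentration and detection, so general sticking will appear there too. These epithelial lines aren't expected to have appreciable Fc receptor binding, and serum, washing and excluding dead cells should keep the rest low. It's unlikely to mimic a strong shift over that control, and a high concentration is useful in a first check because it gives weaker binders a chance.

Keep everything cold, protect the PE from light, and use duplicate wells with consistent detector settings. Gate on intact, single, live cells and aim for roughly 5,000 to 10,000 events. Compare C5G2 with secondary-only to see the background, then report each candidate's median PE divided by the C5G2 median for that line and day, alongside histogram overlays.

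You're looking for the whole population to move, ideally severalfold or more in both lines, although the size will depend on their Trop2 levels. If both candidates pass, keep both, since brightness at one high concentration won't rank affinity. The follow-up is then a titration for apparent EC50, with Trop2-negative or knockout cells to confirm the target.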